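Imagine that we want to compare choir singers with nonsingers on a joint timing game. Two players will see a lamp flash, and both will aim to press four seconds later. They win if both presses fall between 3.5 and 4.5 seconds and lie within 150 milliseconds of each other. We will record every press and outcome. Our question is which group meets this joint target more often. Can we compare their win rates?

You may remember a game in which win rates are treacherous. There, players may press as soon as the cue appears, and the permitted gap is the sum of their response times divided by eight. Reacting flat out often wins, and hanging back stretches the permitted gap. Different labs get different results with that game, so if you use it, check your pilot's response times and raw gaps before saying anything about coordination.

Now try those two tactics on our rules. Suppose both singers jump at the flash. They arrive about three seconds before the window opens, and they lose however close together they are. Suppose they linger until 4.4 seconds. They still get 150 milliseconds, exactly as they would at 3.6. Racing cannot win here, and delay buys no extra room.

A win therefore means that the same standard was met in both groups, and that standard is just what we asked about. We need no speed penalty. We calculate each pair's win rate and compare the groups in the ordinary way.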